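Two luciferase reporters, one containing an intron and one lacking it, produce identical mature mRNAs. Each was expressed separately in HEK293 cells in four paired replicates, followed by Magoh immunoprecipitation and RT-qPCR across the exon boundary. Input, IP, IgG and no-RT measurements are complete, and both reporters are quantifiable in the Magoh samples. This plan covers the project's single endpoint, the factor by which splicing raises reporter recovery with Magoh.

Divide the spliced reporter's percent input by the intronless reporter's percent input within each replicate. Obtain each value as 100 × f × 2^(Cq_input − Cq_IP), taking f as the ratio of input volume to lysate volume per IP. Using separate inputs corrects for any effect of the intron on expression.

An intronless denominator causes trouble when it is meant to represent no binding. Exon junction subunits can associate with such RNAs, so enrichment over background may be understated. That behavior is not seen with every transcript or protocol, and anyone claiming an unbound reference should verify it by control IP and depletion.

Our endpoint is the increase due to splicing, for which the same mRNA made without an intron is the correct baseline. Any Magoh it carries is properly part of the comparison, and the standard ratio needs no adjustment.

After routine inspection of the IgG and no-RT wells, average the four log2 ratios. Back-transform the mean and its confidence interval, and present the result as preference for the spliced reporter.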